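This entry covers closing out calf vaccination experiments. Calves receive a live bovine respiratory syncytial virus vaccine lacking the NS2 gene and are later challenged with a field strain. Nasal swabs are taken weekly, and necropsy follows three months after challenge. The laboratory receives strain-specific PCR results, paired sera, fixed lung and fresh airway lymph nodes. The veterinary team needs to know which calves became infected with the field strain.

Negative PCR records arise both when calves resist infection and when they contain it before sampling catches it. NS2, which only the field strain makes, can help distinguish these histories.

1. Identify calves with confirmed field-strain shedding, since these are overtly infected. Flat antibody titres do not clear the others.
2. Stimulate node cells with overlapping NS2 peptides, stain for T cell cytokines and subtract the medium-only percentage. Test every calf, because memory can survive antigen clearance.
3. Set the cutoff above responses in vaccinated, unchallenged calves, because these reveal background and cross-reactivity.
4. Stain lung for NS2 to seek residual protein. Read it blind against uninfected, vaccine-only and challenge-only lung, since faint signals invite bias.
5. List non-shedders with reproducible NS2 responses, staining or trace field-strain RNA separately, as probable controlled or cleared infections. Merging them with negatives inflates protection.
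6. Record complete, valid negatives without an antibody rise as showing no evidence of infection, and incomplete or borderline negatives as indeterminate.

This reasoning is borrowed from limited SIV evidence, so check both assays on known infected calves. Neither establishes sterilising immunity or current replication.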